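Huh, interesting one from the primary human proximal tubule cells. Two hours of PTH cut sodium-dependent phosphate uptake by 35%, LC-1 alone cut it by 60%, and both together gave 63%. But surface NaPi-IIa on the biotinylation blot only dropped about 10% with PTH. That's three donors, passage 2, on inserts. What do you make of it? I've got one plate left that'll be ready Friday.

PTH may be acting on a transporter you haven't blotted. Although described as a NaPi-IIa inhibitor, LC-1 also blocks NaPi-IIb and NaPi-IIc, so the near lack of additivity only places PTH's effect within that family, SLC34.

1. PTH may be removing NaPi-IIc, my first suspect because it matters much more in humans than in mice. Cultures may differ from tissue, so probe leftover eluates for it.
2. Surface NaPi-IIa may be less active, perhaps after release from NHERF1 or a change in its lipid surroundings.
3. The blot may understate internalisation because biotin reached intracellular protein, the signal saturated, or the band isn't NaPi-IIa. Before Friday, probe eluates for GAPDH and run a dilution series, with an antibody negative control if available.

I'd spend the plate on vehicle and PTH, each with matched DMSO, a selective NaPi-IIa inhibitor such as BAY-767, or LC-1. With 24 inserts, that gives triplicates plus a sodium-free blank per condition. With 12, run duplicates in sodium. DMSO minus BAY-767 uptake estimates NaPi-IIa, and BAY-767 minus LC-1 estimates NaPi-IIb/c, so see which PTH shrinks. Titrate on spare cells if possible, since incomplete NaPi-IIa block inflates NaPi-IIb/c.

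If the loss is in NaPi-IIa, or you can't get the inhibitor, test PTH with and without 80 µM dynasore, added 30 minutes earlier in serum-free medium, prioritising uptake over apical biotinylation. Compare PTH with its matching control, as dynasore has off-target effects, and confirm the endocytosis block with labelled transferrin. If PTH still inhibits, that supports regulation at the surface. If the effect disappears, favour internalisation and check both transporters by confocal staining in your next donor.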